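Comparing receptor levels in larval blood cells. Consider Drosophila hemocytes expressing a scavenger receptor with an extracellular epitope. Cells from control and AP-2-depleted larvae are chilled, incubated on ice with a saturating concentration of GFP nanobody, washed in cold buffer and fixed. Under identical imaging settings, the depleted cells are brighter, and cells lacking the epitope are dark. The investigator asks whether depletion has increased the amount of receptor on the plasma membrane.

Nanobody brightness can mislead when the probe is secreted continuously in a living animal, because internalized label builds up and an endocytic block may then dim the cell. Here, labeling took place on ice and ended with washing and fixation. Uptake was arrested throughout, so the signal represents surface receptor and can be read in the ordinary way. Subtract the background measured in epitope-free cells, integrate fluorescence per cell, and compare genotypes across independent preparations. The brighter cells carry more surface receptor, as expected if AP-2 normally helps remove it.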